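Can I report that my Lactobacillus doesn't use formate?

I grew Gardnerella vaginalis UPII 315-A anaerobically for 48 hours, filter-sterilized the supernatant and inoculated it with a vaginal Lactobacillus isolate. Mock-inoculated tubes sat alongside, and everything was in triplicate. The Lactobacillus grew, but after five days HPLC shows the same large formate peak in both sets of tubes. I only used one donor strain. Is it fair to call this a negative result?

Yes, report no detectable formate consumption under these conditions. A negative would be suspect if the donor had supplied nothing to consume. That is the risk with the G. vaginalis type strain, ATCC 14018, which has a premature stop codon in its pyruvate formate-lyase gene and secretes no detectable formate. It is why a working pathway counts for more than type status when picking a donor. You used UPII 315-A, a producer, and your mock tubes confirm that formate was available. Although an Eggerthella-like vaginal anaerobe consumes formate, many vaginal isolates do not.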